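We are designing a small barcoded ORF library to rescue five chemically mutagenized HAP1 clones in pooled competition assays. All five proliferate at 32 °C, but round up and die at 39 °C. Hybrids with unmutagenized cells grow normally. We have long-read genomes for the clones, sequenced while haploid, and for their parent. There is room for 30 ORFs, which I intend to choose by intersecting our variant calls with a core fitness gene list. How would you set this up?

Drop the intersection, because a pool cannot enrich an ORF you left out. Fitness lists are generally compiled at 37 °C, and a gene that is unnecessary there can be indispensable at 39 °C. A clone lacking that gene entirely would behave just as yours do.

1. Hold each clone at each temperature for about a day, then stain DNA, tubulin and actin. Establish whether the rounded cells are stuck in mitosis or simply dying.
2. Collect the variants absent from the parent. Accept stops, frameshifts and canonical splice changes at any position, as well as missense changes and in-frame indels. Your long reads can also reveal exon deletions, which belong on the list.
3. Order the genes by their connection to the stage that fails, including adjacent processes. This is your main way to shrink the list, although it deserves less weight if the images show nothing specific.
4. Build the pool from two groups: essential genes with conserved substitutions, and genes of any fitness score with truncations, deletions or damaging substitutions. Admit good functional matches first, then share the remaining slots between the groups.
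5. Move up any gene altered in independent clones. A paralog may not cover for it, and normal protein abundance, location or assay activity does not exonerate a missense allele.
6. Compare barcode abundance after growth at the two temperatures. Retest enriched ORFs individually, requiring the wild-type version, but not the mutant version, to restore growth and shape.
7. Blot for the protein at 32 °C. Knock out the gene in the parent, recover clones at 32 °C, and assay them at 32, 37 and 39 °C. Heat sensitivity that re-expression reverses shows that the need for the gene depends on temperature.

The evidence for such nulls is narrow, and their frequency is unknown, so heat-labile candidates still deserve their share of the pool.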